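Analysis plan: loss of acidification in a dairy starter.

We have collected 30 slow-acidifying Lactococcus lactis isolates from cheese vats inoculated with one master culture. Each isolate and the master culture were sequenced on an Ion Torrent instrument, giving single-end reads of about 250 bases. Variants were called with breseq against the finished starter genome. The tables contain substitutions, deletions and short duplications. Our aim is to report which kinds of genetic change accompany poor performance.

A 250-base read cannot span an insertion sequence, so a whole element may appear in a variant table as only the few target bases it duplicated. Lactococci carry many such elements, and a literal tally could file kilobase insertions under small indels.

We will therefore flag all short 1→2 calls before counting. Those matching the target duplication length of a resident element, or a length recurring at unrelated loci, will be classed as probable insertions, even when in frame. Changes within homopolymers or existing repeats will be assessed separately as likely slippage or instrument error.

Having no mates, we will examine clipped read ends. Flanks joined to opposite ends of an element indicate insertion, whereas reads crossing both adjacent copies into unique sequence on each side indicate tandem duplication.

The length rule has an unknown error rate, so we will amplify key sites and examples of each length beside the master culture, allowing extension for several kilobases. Enlarged products, typically 0.5–2 kb longer, will be Sanger-sequenced from both ends. Each insertion will count once, labelled confirmed or inferred.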